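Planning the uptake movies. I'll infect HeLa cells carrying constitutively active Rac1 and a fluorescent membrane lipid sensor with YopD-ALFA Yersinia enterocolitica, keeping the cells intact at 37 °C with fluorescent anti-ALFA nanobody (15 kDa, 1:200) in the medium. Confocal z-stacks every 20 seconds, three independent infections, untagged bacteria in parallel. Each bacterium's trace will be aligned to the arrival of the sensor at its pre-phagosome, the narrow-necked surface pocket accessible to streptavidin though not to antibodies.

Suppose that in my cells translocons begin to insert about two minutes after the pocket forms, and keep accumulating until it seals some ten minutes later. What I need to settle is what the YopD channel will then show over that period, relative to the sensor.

The YopD channel depends on nanobody reaching epitopes inside the pocket. Exclusion of antibodies raises the possibility that the neck also blocks this probe, but the relevant comparison is streptavidin. At roughly 55 kDa, streptavidin enters, whereas antibodies are about 150 kDa. A 15 kDa nanobody, even with dye attached, is smaller than the probe known to pass. Exclusion would require an unusual charge or sticking effect, for which nothing here gives a reason.

Delivery could still lag behind insertion. Diffusion over a micrometre takes well under a second, and even a hundredfold restriction would be small against a ten-minute window. Binding is probably the slower step. At an assumed concentration of tens of nanomolar, it should take roughly seconds to a few minutes, with the bath continually replenishing the pocket. That could shift the apparent onset, as could the need to accumulate enough label above background, but it is unlikely to hide the rise.

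The sensor should therefore appear first, with YopD initially at background. YopD spots should emerge on the enclosed bacterium about two minutes later, or somewhat after that given the detection lag, then grow in number or brightness over the roughly ten minutes until sealing. Stacks every 20 seconds will resolve that order, and untagged bacteria should show no comparable spots. At sealing, the rise should level off while bound nanobody remains visible for a time. The measured onset is best treated as a slightly late estimate of first insertion.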